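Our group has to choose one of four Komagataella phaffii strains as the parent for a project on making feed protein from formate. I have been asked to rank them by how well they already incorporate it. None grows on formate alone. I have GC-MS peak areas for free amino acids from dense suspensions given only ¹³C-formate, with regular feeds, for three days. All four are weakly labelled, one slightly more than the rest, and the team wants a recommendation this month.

Most people would sort the strains by day-three enrichment and pick the highest. That assumes label only accumulates, but free pools turn over. Oxidising formate gives just one NADH, while assimilating it costs ATP and reducing power. The cells probably starve, and carbon from their unlabelled biomass then dilutes the pools despite feeding. By day three, most metabolites may be past their peak, although methionine can hold up. I could end up choosing the strain that loses label most slowly.

I will base the recommendation on a new harvest at about 24 hours.

1. I will pregrow all four on glycerol and prepare replicate suspensions at equal density, each with a partner on unlabelled formate.
2. Every 5 to 12 hours, I will measure residual formate and restore it to 30 mM. Consumption equals the concentration after the previous feed minus the present concentration, divided by elapsed time and cell density.
3. I will sample at 2 hours for entry points, 24 hours for ranking, and 72 hours for loss. If any strain's consumption falls sharply before 24 hours, I will sample all four then.
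4. Samples will be quenched in 60% methanol at about −27 °C, filtered quickly, and extracted in hot 75% ethanol.
5. After correcting for natural isotopes other than each metabolite's own carbons, I will divide each isotopologue area by their sum. Labelling is the control M+0 fraction minus the sample M+0 fraction.
6. I will keep fragments whose controls match theory within 5%, and accept drops larger than both that error and replicate scatter.
7. I will compare serine and methionine first, especially fragments without the carboxyl carbon, since carboxyl-only label could be refixed ¹³CO₂.

The evidence for 24 hours is thin, and strains may peak at different times. If their differences lie within the scatter, I will report a tie.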